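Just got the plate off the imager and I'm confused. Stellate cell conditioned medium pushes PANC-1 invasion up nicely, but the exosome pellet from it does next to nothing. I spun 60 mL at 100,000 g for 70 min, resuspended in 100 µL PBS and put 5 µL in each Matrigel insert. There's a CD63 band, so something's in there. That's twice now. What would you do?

My best bet is that the activity stayed in the supernatant. Stellate cells secrete plenty of soluble factors that drive invasion, including HGF, IL-6 and CXCL12, and a CD63 band only shows that you recovered some vesicle material. Each insert got the pellet from 3 mL of medium, so even at 20% recovery you added about as much as a well of whole medium would contain.

I'd split one fresh batch and compare whole conditioned medium, the 100,000 g supernatant, the pellet returned to its original volume in control medium, and pellet recombined with supernatant. Add unconditioned medium and the concentrated pellet at 5 and 20 µL, with PBS matched. Run triplicates with equal serum, and hold the whole medium at 4°C during the spin. Put everything in the chamber where the conditioned medium worked. If that was the lower one and your pellet went on top, you may simply have compared an attractant with a treatment.

If the supernatant matches whole medium, the effect is probably soluble. Confirm that the spin depleted CD63 or particles, then try a cytokine array and block the best candidates. If only the recombined sample works, you need both fractions.

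If the supernatant loses activity and adding the pellet back doesn't restore it, the next suspect is loss or aggregation during pelleting. Let the pellet soften in PBS on ice for 30 to 60 minutes, resuspend gently and use it fresh. Failing that, switch to a 100 kDa concentrator and size exclusion, testing both vesicle and protein fractions.

Vesicles may also need longer to act, so include PANC-1 cells pretreated for 24 to 48 hours before seeding. If that and the higher dose are both flat while the supernatant works, I'd follow the soluble factor. Any supernatant you saved from those two spins would let you start today.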